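A plant genomicist would naturally assume that a short upstream reading frame, found fused to the main coding sequence in other species, is just a misannotated protein fragment. But I read that real regulators can have fused splice variants, so rejecting every such candidate loses them too.

Likewise, someone growing single mammary cells would take a well without a visible organoid to be a failure. Replating can reveal productive cells there, from progenitors that make small clones. Each rule demands something that one class of true cases lacks.

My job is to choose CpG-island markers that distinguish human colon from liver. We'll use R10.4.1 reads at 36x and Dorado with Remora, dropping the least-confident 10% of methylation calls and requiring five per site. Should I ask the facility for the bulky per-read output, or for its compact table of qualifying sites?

The compact table would show me only what passed, hiding any class that routinely fails. Low confidence would disqualify a good site as fusion disqualifies a regulator, and I'd have no wells left to replate. I could lose excellent markers because they're unmethylated in one tissue.

On limited evidence, this filter can leave a tenth of island sites under five calls despite 36x, apparently mostly unmethylated ones. Probably those sites are doubtful in nearly all reads, which mean coverage won't reveal.

I'll take the per-read output. For each tissue, I'll count sites reaching five calls only before filtering, split by islands, promoters and GC content. If candidate regions suffer, I'll try a gentler threshold and verify the rescued markers by bisulfite.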